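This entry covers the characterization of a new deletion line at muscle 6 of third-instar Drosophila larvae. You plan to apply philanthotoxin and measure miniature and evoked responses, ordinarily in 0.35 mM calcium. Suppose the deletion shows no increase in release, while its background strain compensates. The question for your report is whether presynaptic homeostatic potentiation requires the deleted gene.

A complete block at 0.3–0.5 mM calcium can vanish at a roughly physiological 1.5 mM, because a mutation can leave induction intact while making expression calcium-sensitive. Pi3K68D mutants behave this way, although why expression becomes sensitive is unknown. Such recovery is unusual, but low-calcium data cannot exclude it.

1. Record both strains at 0.35 and 1.5 mM calcium. This step matters most, since it distinguishes a conditional defect from a requirement.
2. Use HL3 with 10 mM magnesium and two-electrode voltage clamp throughout. Clamping avoids nonlinear summation, and changing magnesium or method would confound the comparison.
3. At each concentration, include untreated preparations and preparations given 15 μM philanthotoxin for 10 minutes, so that each strain has its own reference.
4. Divide mean evoked amplitude by mean miniature amplitude to obtain quantal content. Compare treated with untreated muscles within strain and concentration. Full compensation for halved miniatures doubles quantal content.
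5. Compare untreated release between strains in both baths, because a normal baseline at low calcium can accompany a reduced one at high calcium.
6. To locate any recovery, add 0.7 and 1.0 mM. Potentiation returns abruptly between 0.5 and 0.7 mM in the whole-animal Pi3K68D mutant, but your line may differ.
7. To separate induction from expression, incubate with toxin at 0.3 mM, switch to 1.5 mM and record immediately. Full compensation points to an expression defect. Alternatively, record at both concentrations in a GluRIIA mutant background, where induction occurs before dissection.
8. State the calcium range in the report, since the conclusion depends on it. Describe recovery as a calcium-sensitive defect, and call the gene required only when the deletion fails at both concentrations while the background strain compensates.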